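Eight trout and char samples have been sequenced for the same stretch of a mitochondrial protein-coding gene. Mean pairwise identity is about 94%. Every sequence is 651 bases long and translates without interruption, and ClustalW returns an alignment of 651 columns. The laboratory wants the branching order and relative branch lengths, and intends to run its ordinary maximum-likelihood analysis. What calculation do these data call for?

Start from how sequences diverge. Substitutions change bases while preserving their positions. Insertions and deletions shift positions, forcing an aligner to infer which bases correspond.

In placing gaps, ClustalW can fuse unrelated positions. An indel likelihood then assigns those columns false histories, which can cancel its topological advantage even at 94% identity, although a benefit for branch lengths may remain. Gapped alignments therefore require a choice of treatment.

Here, 651 bases occupy 651 columns in every row, so there are no gaps. Equal lengths and intact reading frames in such similar coding sequences also give no reason to suspect hidden indels. Each column can be taken as one ancestral position changing by substitution.

The ordinary calculation follows. For each column i, multiply the root base frequency by the substitution probabilities along all branches, and sum over all assignments of ancestral bases to obtain L(i). Assuming independent sites gives

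log L = Σ log L(i), for i = 1 to 651.

Maximize this over topology, branch lengths and substitution parameters, then bootstrap the columns for support. The laboratory's intended analysis is appropriate.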